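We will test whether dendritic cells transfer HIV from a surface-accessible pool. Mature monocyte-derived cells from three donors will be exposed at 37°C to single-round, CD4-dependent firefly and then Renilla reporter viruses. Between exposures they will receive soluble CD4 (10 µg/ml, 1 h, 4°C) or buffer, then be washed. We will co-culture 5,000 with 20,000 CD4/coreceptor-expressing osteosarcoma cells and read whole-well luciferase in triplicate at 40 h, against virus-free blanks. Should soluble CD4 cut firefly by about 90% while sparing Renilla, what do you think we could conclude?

You could conclude that most transfer of the first virus, roughly 90%, comes from a pool accessible at the dendritic cell surface.

At 4°C, endocytosis is effectively halted, and soluble CD4 cannot cross membranes, so it should neutralise only exposed virions. Renilla provides a good internal control. Its preservation shows that the cells remain able to capture and transfer virus, and that carried-over soluble CD4 is not blocking infection in the co-culture.

Whole-well lysis does include the dendritic cells, which raises the question of whether they make the luciferase themselves. Their contribution should be very small. Mature monocyte-derived dendritic cells strongly restrict HIV infection, partly through SAMHD1, and here they are outnumbered four to one by highly permissive targets. Moreover, virus that had already fused with them during loading would be beyond the reach of soluble CD4. Its signal would add to the resistant firefly fraction and make the inhibition look smaller, so it could not explain a 90% drop.

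Consistent results across the three donors would support predominantly surface-accessible transfer under these conditions.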